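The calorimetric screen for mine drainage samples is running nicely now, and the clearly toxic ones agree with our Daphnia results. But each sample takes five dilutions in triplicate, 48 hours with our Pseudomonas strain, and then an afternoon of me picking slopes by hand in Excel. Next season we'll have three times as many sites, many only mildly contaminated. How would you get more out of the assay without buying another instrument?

I'd screen every site at one concentration and save the dilution series for samples that respond. Duplicates take two ampoules instead of fifteen, which should cover the extra sites unless most test positive.

- Use the highest sample fraction you can, around 80 to 90% with concentrated medium. Include controls and a zinc reference in each batch, and follow up anything more than about three control standard deviations from normal.
- Replace the hand picking with an R or Python script that fits log heat flow between fixed thresholds in the exponential phase. Have it report time to threshold too, since small growth rate differences accumulate into measurable delays.
- Also plot heat flow against cumulative heat, which removes delays, and compare each peak or shoulder with the control. A metal can spare the early slope yet alter a later phase's maximal rate or apparent nutrient affinity. This may not apply to your strain, so check your old mild samples for reproducible changes.
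- Truncate your old curves at 12, 18 and 24 hours, and adopt the shortest run that preserves the results, including any later effects.
- For mild sites, try a small, standardised inoculum in MOPS minimal medium with glycerophosphate, because peptone and inorganic phosphate mask metal toxicity. Recheck this version against Daphnia, including some mild samples.
- For positives, six to eight single dilutions usually define an IC50 more efficiently than five in triplicate. State which phase and quantity it describes.

Match pH to the controls, bearing in mind that neutralising removes some dissolved metal, and run uninoculated blanks for iron-rich samples, since iron oxidation produces heat.

Start with the script and your existing data, as that costs no instrument time.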